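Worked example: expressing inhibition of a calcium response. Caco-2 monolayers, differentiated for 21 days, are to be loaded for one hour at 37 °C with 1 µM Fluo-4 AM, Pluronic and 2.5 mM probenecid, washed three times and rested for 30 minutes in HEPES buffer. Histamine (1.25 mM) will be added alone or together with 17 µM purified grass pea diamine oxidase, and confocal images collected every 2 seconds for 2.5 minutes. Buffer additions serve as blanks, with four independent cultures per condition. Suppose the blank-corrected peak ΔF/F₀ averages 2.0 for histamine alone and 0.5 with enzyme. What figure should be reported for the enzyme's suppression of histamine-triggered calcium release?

Report 75% suppression of the peak calcium signal.

The enzyme leaves 0.5/2.0, or 25%, of the response to histamine alone, so inhibition is 100 × (1 − 0.5/2.0) = 75%. Both values are already blank-corrected, and ΔF/F₀ already removes resting fluorescence, so nothing further is subtracted.

Diamine oxidase produces hydrogen peroxide as it consumes histamine, and peroxide can raise intracellular calcium. Could that distort the figure? At the submillimolar levels likely here, its effect generally builds over minutes, whereas the histamine response peaks within seconds to tens of seconds. It should therefore contribute little to the peak. Any calcium it did add would appear only in the enzyme condition and make the suppression look smaller, so it could not account for the fall from 2.0 to 0.5.

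Give the result with a confidence interval calculated from the four independent cultures per condition: diamine oxidase at 17 µM reduced the peak Fluo-4 response to 1.25 mM histamine by 75%.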